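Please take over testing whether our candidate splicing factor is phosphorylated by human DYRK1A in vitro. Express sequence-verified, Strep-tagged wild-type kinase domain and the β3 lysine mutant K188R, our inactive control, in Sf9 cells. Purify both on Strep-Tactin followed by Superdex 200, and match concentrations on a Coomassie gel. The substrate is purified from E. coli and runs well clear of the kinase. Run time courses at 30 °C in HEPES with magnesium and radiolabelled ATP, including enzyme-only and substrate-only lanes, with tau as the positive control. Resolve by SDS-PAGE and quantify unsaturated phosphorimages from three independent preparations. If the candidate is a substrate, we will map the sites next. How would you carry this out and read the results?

The first question is whether the kinase will reach the reaction in its active state. DYRK1A autophosphorylates its activation-loop tyrosine as it folds, so it should leave Sf9 cells ready to phosphorylate serines and threonines without an upstream activator. Strep-Tactin elution and gel filtration are gentle, and HEPES with magnesium at 30 °C is a suitable environment. Activity lost during purification or incubation would show up as weak or stalled tau labelling.

An insect kinase could travel with it and label the candidate. However, two purification steps reduce that risk, and identically prepared K188R should reveal most such background. The mutation disrupts ATP positioning and should leave little or no activity. The mutant may fold less well, but gel filtration removes aggregates before you match concentrations. Faint labelling in its lanes, whether residual or contaminating, would not undermine a much stronger wild-type signal.

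The candidate comes from E. coli, so its sites should arrive unoccupied. Kinase autophosphorylation is unlikely to be mistaken for substrate labelling because the proteins separate well and you have an enzyme-only lane. The substrate-only lane covers activity carried over from the bacteria.

I would go ahead as planned, and I am fairly confident the design will answer the question. Labelling that rises with time at the candidate's position, clearly exceeds K188R and both single-protein controls, and recurs across the three preparations would justify site mapping. Similar labelling with wild type and K188R would suggest a contaminant and should not be credited to DYRK1A. If tau is labelled and the candidate is not, it is probably a poor substrate for the isolated domain under these conditions, whereas failure of both leaves the question open. A positive result would support direct phosphorylation in vitro, with its relevance in cells still to be established.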